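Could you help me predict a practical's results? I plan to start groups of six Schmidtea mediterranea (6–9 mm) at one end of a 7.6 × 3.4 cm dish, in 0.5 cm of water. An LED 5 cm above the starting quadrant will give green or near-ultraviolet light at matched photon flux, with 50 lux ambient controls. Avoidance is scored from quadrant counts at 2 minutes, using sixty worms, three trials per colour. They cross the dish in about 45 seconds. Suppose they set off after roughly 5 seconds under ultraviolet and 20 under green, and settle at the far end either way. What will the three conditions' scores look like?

Let's put the timings on one line. Under ultraviolet, we have 5 seconds of delay plus 45 of travel, so worms arrive at about 50 seconds. Under green, they arrive at about 65. We count at 120, by which time both groups have been settled for nearly a minute. Green worms would have to take almost twice as long as expected for the count to separate the colours, so only a few stragglers will register.

Now we check what else the setup does. Near-ultraviolet can make some plastics, or white paper underneath, fluoresce blue. That glow is weak beside the direct beam, and it would have to light the far end enough to dislodge worms that we know settle there. Half a centimetre of clean water absorbs little of either colour, and a small LED should barely warm it in two minutes. Pipetting stirs worms into moving, and the walls guide them along the dish, but those effects also act on the controls. They mainly mean that some control worms will reach the far end without avoiding anything.

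So we expect ultraviolet and green to give nearly identical scores close to the ceiling, with most worms in the farthest quadrant. Controls should be much more scattered, very roughly a quarter per quadrant, with some excess at the ends. The fourfold difference in response delay will be invisible, and the tie won't mean equal sensitivity. To see the difference, we should film and time departures, or add counts at 30 and 45 seconds, when the ultraviolet worms lead by about one quadrant.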